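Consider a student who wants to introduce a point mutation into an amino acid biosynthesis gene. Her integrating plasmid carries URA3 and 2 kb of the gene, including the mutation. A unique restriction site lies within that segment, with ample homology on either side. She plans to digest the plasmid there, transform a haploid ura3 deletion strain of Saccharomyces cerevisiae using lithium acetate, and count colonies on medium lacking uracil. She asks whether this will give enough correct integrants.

Whether to cut a donor beforehand depends on the host and the delivery method. In electroporated human fibrosarcoma cells with an uncut chromosome, pre-cutting can reduce both colony yield and targeting compared with cleavage inside the cell, possibly because linear DNA is degraded during delivery.

This student is transforming budding yeast. Here, a cut within the homology region strongly stimulates integration and directs the plasmid to the matching locus. She should linearize as planned.

She should digest about a microgram to completion, check a sample on a gel, and transform with carrier DNA, including a control without plasmid. After streaking several transformants to single colonies, she should test both junctions by PCR and sequence the mutation. A modest screen usually suffices because most integration in this yeast is homologous.

Integration leaves a duplication around the plasmid backbone. To resolve it, she grows a verified clone without selection and plates it on 5-fluoroorotic acid. Excision can leave either allele behind, so she must sequence several survivors.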